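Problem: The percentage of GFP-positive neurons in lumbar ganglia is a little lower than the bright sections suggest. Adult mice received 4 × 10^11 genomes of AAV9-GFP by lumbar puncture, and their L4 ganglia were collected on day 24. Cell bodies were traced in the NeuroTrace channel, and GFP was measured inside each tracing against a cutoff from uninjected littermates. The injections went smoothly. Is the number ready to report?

Display your tracings over unsaturated GFP images and look for untraced, nucleated neurons above the cutoff. Heavily expressing neurons can lose NeuroTrace staining, so tracing that channel selectively drops positives. Add these cells to both numerator and denominator, and give each animal's original and adjusted percentages. The adjustment has not been validated and may prove small.

Next, grade adjacent H&E sections blind for excess mononuclear cells and satellite cell nodules, which replace dead neurons. Never count nodules as neurons. If you find lesions, state that your percentage describes surviving neurons.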